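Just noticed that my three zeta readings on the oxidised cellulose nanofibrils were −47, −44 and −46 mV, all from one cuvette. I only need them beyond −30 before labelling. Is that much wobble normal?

Yes, that is normal. Your readings average about −46 mV with a standard deviation of 1.5 mV, and a few millivolts of scatter is routine for zeta measurements. Even the weakest is 14 mV beyond your threshold, so go ahead with labelling.

Three runs from one cuvette show measurement repeatability rather than variation between preparations, but that is enough for this check. If you publish the value, measure three separate dilutions. Note the pH, salt and fibril concentration now, and match them if you measure again after labelling, since a change of medium can shift zeta by itself.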